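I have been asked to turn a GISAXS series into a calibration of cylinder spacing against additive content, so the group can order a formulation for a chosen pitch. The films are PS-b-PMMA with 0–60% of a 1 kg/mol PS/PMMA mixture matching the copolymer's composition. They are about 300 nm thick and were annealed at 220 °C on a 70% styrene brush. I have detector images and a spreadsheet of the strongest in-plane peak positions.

Before converting peaks into distances, I need the orientation. This brush stands neat cylinders upright, but at heavy loading I should expect them to lie down. Very short chains probably collect at the substrate, and lying cylinders let the PS matrix and its homopolymer coat the PS-rich brush.

That changes what the spreadsheet contains. Horizontal cylinders give a dominant in-plane reflection near (√3/2)q*, where q* is the primary peak. Applying 2π/q throughout would build about 15% of false swelling into my calibration.

I will follow q* upward from the lowest loading and index each strong peak against it. Wherever the ratio is near 0.866, I will use q* = q/0.866. The row spacing is then 2π/q*, and the center-to-center distance is 4π/(√3q*) for an undistorted hexagonal lattice. Below about 20% additive, I expect poor order and random orientation, so those points deserve wider error bars.

Support for this behavior is narrow, so I will request a cross-section near 55% loading. I must also tell the group that the right pitch may come with horizontal cylinders.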